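Would you trust a timetable drawn up from an overcrowded cell? In Dictyostelium amoebae, a protein may spend mere minutes at the centrosome during a cycle lasting hours. Express a tagged copy heavily and it appears there throughout, and you would never guess that its arrival was controlled.

People who image RNA have a related difficulty. Their fluorescent reporter is supposed to be broken down unless it binds its target, but too strong a promoter lights up cells with no target at all, probably because breakdown cannot keep pace. In each, a conditional behaviour comes to look unconditional. That brings me to your plan.

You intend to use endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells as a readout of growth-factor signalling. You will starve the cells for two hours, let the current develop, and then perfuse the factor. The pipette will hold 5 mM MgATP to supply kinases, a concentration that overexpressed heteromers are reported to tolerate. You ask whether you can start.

Your reassurance comes from protein present far above its usual level, which is just where a dependence can go unseen. Your channel stands where the centrosomal protein and the reporter stood, and the overlooked condition is MgATP. You would begin with much less current than you expect, and a modest response could sink into the noise. We don't know why native and overexpressed channels disagree, so don't assume the reporter's explanation applies.

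Please change the solution first. Native TRPM6 only takes the IC50 from 1.5 to about 3.2 mM, and your recipe would leave some 30% of the nucleotide-free current. Start with 1–2 mM, which should preserve 70–90%, and verify that against nucleotide-free recordings at matched free Mg2+. The inhibition curve cannot tell you how much ATP your pathway needs, so confirm signalling with a positive control at the concentration you choose.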